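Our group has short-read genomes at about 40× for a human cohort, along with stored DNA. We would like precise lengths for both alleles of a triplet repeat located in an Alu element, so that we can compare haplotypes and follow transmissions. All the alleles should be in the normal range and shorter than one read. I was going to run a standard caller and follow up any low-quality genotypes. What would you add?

I would measure everyone with deep long-read amplicons and reserve the short reads for SNP haplotypes. Standard callers can disagree with amplicons in over half of people with longer normal alleles, though how widely this holds across loci is uncertain.

Spanning reads per allele number roughly (C/2) × (R − L − 2F)/R, for depth C, read length R, repeat length L including adjacent homopolymers, and required flank F. Support therefore dwindles well before an allele fills a read, and repetitive flanks worsen it. A lost allele can leave a confident homozygous call that your follow-up would skip.

Amplify each sample by long-range PCR from unique sequence and run a gel. About 3,000 nanopore reads through the repeat per person is a reasonable goal. Call both alleles with TRGT using constant boundaries, and look at the reads when a call contradicts the bands or haplotype.

Basecalling can bias counts however deeply you sequence. Process every sample with the same model, and compare a subset with capillary fragment sizes before reporting exact numbers.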